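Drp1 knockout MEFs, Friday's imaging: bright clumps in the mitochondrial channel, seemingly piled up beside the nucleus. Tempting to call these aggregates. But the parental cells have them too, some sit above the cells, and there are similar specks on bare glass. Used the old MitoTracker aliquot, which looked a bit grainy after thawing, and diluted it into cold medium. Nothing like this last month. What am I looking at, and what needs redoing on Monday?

You are almost certainly looking at precipitated MitoTracker. Specks on bare glass and above the cells can't be mitochondrial, and a grainy stock diluted into cold medium would explain them. Drp1 knockouts can have real perinuclear clusters and swollen mitochondria, but Friday's images can't separate those from dye, so redo the staining for both lines.

Discard the old aliquot. Let a fresh vial reach room temperature before opening, then dissolve it to 1 mM in anhydrous DMSO. Dilute to 50 to 100 nM in medium at 37 °C, mixing immediately. Stain for 20 to 30 minutes, wash twice with warm medium, and image both lines with identical settings. Freeze the remaining stock in single-use aliquots, dry and dark.

Include a cell-free dish with dye and a dish of unstained cells. If the first has specks, spin the staining solution and try new DMSO. If the second does, look for debris or contamination in the medium. Should the problem persist, fix and stain for Tom20 instead.

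Any clumps that remain only in the knockout and connect to tubules in a z-stack are probably its real morphology. Calling them protein aggregates would take a separate marker, since MitoTracker doesn't report aggregation. Plate cells in time for Monday, with a spare dish of each.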